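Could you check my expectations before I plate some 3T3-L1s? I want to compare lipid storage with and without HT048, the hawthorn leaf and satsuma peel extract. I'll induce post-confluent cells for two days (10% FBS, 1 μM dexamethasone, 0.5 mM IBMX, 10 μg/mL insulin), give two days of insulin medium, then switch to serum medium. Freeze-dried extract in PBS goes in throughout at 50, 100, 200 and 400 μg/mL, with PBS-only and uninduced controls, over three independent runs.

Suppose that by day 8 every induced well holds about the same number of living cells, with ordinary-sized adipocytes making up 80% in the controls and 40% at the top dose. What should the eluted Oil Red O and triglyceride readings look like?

Let's start with what these assays were built for. Oil Red O was developed for neutral fat in fixed tissue, and enzymatic triglyceride kits for serum. We need cells that stay attached, fat held in droplets, and little else that contributes color. Washed 3T3-L1 monolayers suit this well, and your equal living-cell counts remove toxicity as an explanation.

Our unusual ingredient is the extract. Plant pigments could add absorbance, and polyphenols can suppress the peroxidase reaction in many triglyceride kits. But to mimic or hide a twofold difference, a substantial amount would have to survive washing. Only traces are likely to remain, and spiking a treated lysate with triglyceride standard would confirm normal recovery.

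Now we count the fat. We have half as many adipocytes, each of ordinary size, so we have about half the stored lipid. The undifferentiated cells and plastic retain a little dye, which raises the raw ratio somewhat.

At 400 μg/mL, we should therefore see both readings at roughly 50% of the induced PBS control after subtracting the uninduced baseline, with raw Oil Red O nearer 55 to 65% as a rough estimate. Uninduced wells should read low, and the lower doses will probably fall between control and top dose. That would reflect fewer cells differentiating, with similar storage per adipocyte.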